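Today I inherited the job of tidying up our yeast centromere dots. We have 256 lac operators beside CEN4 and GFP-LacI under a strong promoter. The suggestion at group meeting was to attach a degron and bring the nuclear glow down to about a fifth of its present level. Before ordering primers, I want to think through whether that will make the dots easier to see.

My worry is that the degron will also remove LacI from the array. Degradation adds to dissociation, giving Kd,app = (koff + kdeg)/kon, and LacI's koff is small. Below saturation, my dots could be roughly ten times dimmer than with stable protein at the same glow.

I will swap in weaker promoters, keep the protein stable, and take the lowest expression that gives nearly maximal dots. That estimate rests on just one degron, so if we build ours too, I will compare dot intensities in cells with equal background.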